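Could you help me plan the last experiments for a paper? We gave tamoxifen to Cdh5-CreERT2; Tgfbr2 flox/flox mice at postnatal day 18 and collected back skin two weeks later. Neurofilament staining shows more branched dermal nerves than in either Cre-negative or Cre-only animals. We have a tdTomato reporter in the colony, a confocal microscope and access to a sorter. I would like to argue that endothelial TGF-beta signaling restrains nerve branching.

Writing this up now would credit vessels with an effect that may arise in the nerve's own sheath. Perineurial cells express enough VE-cadherin to be recombined by Cdh5-CreERT2, and receptor loss in them can change branching. Both your controls leave Tgfbr2 intact in both cell types, so they cannot decide the matter. Start breeding for step 3 today, since it counts most.

1. Map tdTomato under your exact tamoxifen schedule, because labeling may vary with age and dose. Stain thick sections for CD31 and neurofilament, and examine single confocal planes. Look for labeled, CD31-negative tubes around axons and S100β-positive Schwann cells. Concentrate on bundles of more than five fibers, since the thinnest nerves rarely have this sheath.

2. Sort on tdTomato, because CD31 selection would discard the cells in question. Identify perineurium by Krt19, Slc2a1, Itgb4 and Perp without Pecam1. Test whether it expresses Tgfbr2 and loses it after induction, and do likewise for any Schwann and mural cells. If these populations lack or retain it, your endothelial reading is much safer.

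3. Otherwise, delete Tgfbr2 with Krt19-CreERT, which reaches perineurium and spares skin vessels. Labeling is sparse, so count branch points per reporter-positive nerve structure in mutants and reporter-bearing controls, blind to genotype. Match hair cycle stages, because nerves remodel with the cycle, and check follicle morphology and cycling, because this driver also targets follicles. Extra branching would support a perineurial role, while no change could simply reflect sparse deletion. Your endothelial claim would need a driver verified to spare perineurium.

4. Meanwhile, write that Tgfbr2 is required in Cdh5-expressing cells, including endothelium and perineurium, whose contributions this experiment does not distinguish.

Evidence for perineurial control of branching is still thin, so let the new cross tell you whether it applies to Tgfbr2 and in which direction.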